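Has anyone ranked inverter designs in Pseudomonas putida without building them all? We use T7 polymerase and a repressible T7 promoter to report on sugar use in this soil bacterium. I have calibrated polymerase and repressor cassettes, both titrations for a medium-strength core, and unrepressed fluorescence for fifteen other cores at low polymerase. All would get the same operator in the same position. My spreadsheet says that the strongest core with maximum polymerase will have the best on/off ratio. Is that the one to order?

Best answer: Probably not, if your spreadsheet gives every design the same floor. In E. coli, repressed T7 promoters leak in proportion to drive x = T/K_A, meaning polymerase level over the core's activation constant. More repressor does not remove this leak. At high drive the on state saturates while the off state keeps climbing, so the ratio gets worse.

Rank designs with

G = β + αx^m/[1 + x^m + (R/K_R)^n] + δx.

Fit background β, maximum α, the reference K_A and a free m to your polymerase titration. Get each other K_A from its unrepressed reading. Your titration of repressor R supplies K_R and n from the transition, and δ = (floor − β)/x from the plateau. Make sure repressor is still increasing there, since inducer saturation can imitate a floor. Reuse those three values across cores, refitting if you move or add operators.

I can't promise that this holds in P. putida, so check it. Measure saturated repression with a very different core and a second polymerase level, alongside controls without polymerase. Floor minus background, plotted against x, should follow one line through the origin.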